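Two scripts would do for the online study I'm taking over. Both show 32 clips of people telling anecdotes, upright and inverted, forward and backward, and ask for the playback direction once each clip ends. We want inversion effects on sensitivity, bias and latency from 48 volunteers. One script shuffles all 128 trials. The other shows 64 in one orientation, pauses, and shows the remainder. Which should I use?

Shuffling appeals because it spreads practice and fatigue evenly. But it also puts an unmissable change, from familiar to strange, right beside a response that itself amounts to "familiar or strange". Where a task-irrelevant factor lines up so naturally with the buttons, people probably drift into responding to it. Having to reset from trial to trial may slow them too, and not equally in all conditions.

For my volunteers, a face the right way up would be a nudge towards "forward", and an upside-down one would take longer to settle on. The first script could thus hand me inversion effects on all three measures, with no way of telling that two owed more to the ordering than to faces.

I'll take the second. Randomly mixing orientations can introduce bias and latency differences that aren't evident when orientation is held steady, whereas upright faces keep their sensitivity advantage either way. The explanation is still a hypothesis, and small differences might persist, but I lose nothing I came to measure.

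Practice and fatigue I can handle by counterbalancing, with 24 volunteers upright first and 24 inverted first. Each half will contain 32 forward and 32 backward trials in random order, and orientation will change only at the pause. I'll compute d′, criterion and mean log latency for each person in each half, and look at whether the inversion effects differ between the two orders.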